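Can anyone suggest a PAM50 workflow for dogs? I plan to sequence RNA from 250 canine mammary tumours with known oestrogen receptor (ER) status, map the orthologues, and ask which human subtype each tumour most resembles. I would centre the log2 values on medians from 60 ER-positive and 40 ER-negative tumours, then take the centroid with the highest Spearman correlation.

In human breast RNA-seq, changing the centring subset flips tumours nearly tied between subtypes. Assume the same in dogs.

After your first classification, average each gene within each subtype over all 250 tumours. Average those means equally, dropping Normal-like if scarce, subtract the result from the original log2 values, and reclassify.

This improves repeatability in human cohorts. To check it in dogs, compare ten starting subsets with and without recentring, recording the gap between each tumour's top two correlations. Expect fewer flips, mainly among near-ties, and on that result report the second calls and save the reference.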